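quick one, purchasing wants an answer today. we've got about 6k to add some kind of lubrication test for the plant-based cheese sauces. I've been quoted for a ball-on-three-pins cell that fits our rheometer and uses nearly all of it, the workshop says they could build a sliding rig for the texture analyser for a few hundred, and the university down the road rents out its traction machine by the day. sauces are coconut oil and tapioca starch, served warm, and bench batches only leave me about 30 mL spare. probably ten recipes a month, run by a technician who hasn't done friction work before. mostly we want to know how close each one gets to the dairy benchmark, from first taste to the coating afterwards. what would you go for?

I'd buy the ball-on-three-pins cell, provided the quote covers temperature control, training and a supply of PDMS pins. It needs only a millilitre or two per loading, so 30 mL allows replicates, and your technician can run it from a saved method. It also covers a wide speed range, which helps when you're interested in both early mouthfeel and the coating afterwards.

Start with a glass ball on PDMS at 1 N and 37 °C, sweeping three times from about 0.01 to 200 mm/s, then hold at 10 mm/s and add artificial saliva to see how long the film lasts. Run three fresh loadings per recipe, with the dairy benchmark in every session. Keep the first sweep and average only same-numbered sweeps across loadings, because a starch-thickened sauce can get more slippery with rubbing and look closer to dairy than it started. Add a flow curve at serving temperature, since first impressions depend heavily on viscosity. Keep samples warm and test at a fixed time after cooking, because coconut oil solidifies around room temperature and the starch changes on standing.

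The workshop rig would suit occasional rough comparisons, but its speeds are limited and someone must develop and validate it. The traction machine is better for a one-off study, and its standard pot could take your whole sample.

If heating pushes the quote over budget, rent instead and ask for a small-volume insert. Otherwise, order today, ideally conditional on the cell distinguishing your benchmark from a recipe you know is poor.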